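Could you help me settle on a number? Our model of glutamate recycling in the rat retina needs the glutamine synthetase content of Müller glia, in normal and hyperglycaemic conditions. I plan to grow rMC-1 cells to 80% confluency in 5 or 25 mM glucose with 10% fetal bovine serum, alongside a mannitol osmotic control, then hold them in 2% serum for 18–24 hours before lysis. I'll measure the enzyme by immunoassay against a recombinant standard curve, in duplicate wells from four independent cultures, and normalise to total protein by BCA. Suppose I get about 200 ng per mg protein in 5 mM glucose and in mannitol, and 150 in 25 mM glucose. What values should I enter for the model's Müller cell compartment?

Your number begins as enzyme made by an immortalised line in a dish and ends up representing Müller cells in a retina, so the first question is how much survives that change of setting. Glutamine synthetase expression depends strongly on glucocorticoids and contact with neurons, and it falls markedly in cultured Müller cells. Glutamine in the medium also promotes its degradation. A day in 2% serum probably adds little to this loss, but it won't reverse it. The line can retain detectable Müller markers while holding far less enzyme than native cells.

The gap would only need to be about twofold to dwarf your glucose effect, and it is probably much larger. Your 200 ng/mg is 0.02% of cell protein. In the retina this is an abundant enzyme, roughly tenths of a percent of total protein, and it is concentrated in Müller cells, which supply only a fraction of that protein. I would expect native cells to contain at least ten times your value.

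Later losses are less worrying. The enzyme is largely soluble, so little should remain in the lysis pellet, and washing removes most serum protein that would inflate the BCA reading. Native oligomers may react differently from the recombinant standard, which spike recovery alone won't reveal, but correcting that would still leave you with a culture value.

I wouldn't enter 200 and 150 ng/mg for the Müller compartment, as they would probably greatly understate recycling capacity. Measure enzyme content, and ideally activity, in fresh retinas from normal and diabetic rats, then divide by the estimated Müller share of retinal protein. Until then, use roughly 10 µg per mg Müller protein as a labelled placeholder, exploring about 2–50. Your results support a 25% reduction in rMC-1 cells that osmolarity doesn't explain, so treat 0.75 as a hyperglycaemic scenario to test alongside no change.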